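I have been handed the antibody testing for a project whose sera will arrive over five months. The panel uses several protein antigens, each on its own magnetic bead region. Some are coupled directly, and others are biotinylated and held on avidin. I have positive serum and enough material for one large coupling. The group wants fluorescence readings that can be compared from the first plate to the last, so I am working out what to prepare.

Above all, I must freeze the beads at −80°C in single-run aliquots as soon as they are made. Coupled beads, including those with avidin-captured antigen, generally tolerate one thaw. Weeks in the refrigerator can change less stable antigens, especially biotinylated ones, and since some signals climb while others sink, no single plate factor would rescue my data.

Once coupling, antigen loading and blocking are finished, I will suspend each region in PBS at pH 7.4 containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. I do not need glycerol.

Next I will count each region and divide it up, making spares. I want about 500 beads per region in each well so that the instrument reads at least 30. For a full plate with 25% excess, each tube needs 96 × 500 × 1.25 = 60,000 beads. The tubes go straight into the freezer, shielded from light, except for one per region that stays at 4°C.

After 24 hours I will thaw a set and test it beside the refrigerated set, using triplicate dilutions of positive serum that covers every antigen. The curves should overlap, with a coefficient of variation between conditions (100 × standard deviation / mean) generally under 10%, much like that between replicates. Any antigen that fails will have to be coupled fresh in smaller batches.

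On run days I will thaw one tube per region, resuspend and pool. I will not refreeze leftovers, since repeated cycles are untested. Every plate gets freshly thawed control serum, and I will chart each antigen within its linear range, following up increases as well as decreases. Any replacement batch gets run alongside the current one.

The working limits are six months frozen or one month refrigerated. They rest on limited practical experience, and my proteins may behave differently, so those charts are my check.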